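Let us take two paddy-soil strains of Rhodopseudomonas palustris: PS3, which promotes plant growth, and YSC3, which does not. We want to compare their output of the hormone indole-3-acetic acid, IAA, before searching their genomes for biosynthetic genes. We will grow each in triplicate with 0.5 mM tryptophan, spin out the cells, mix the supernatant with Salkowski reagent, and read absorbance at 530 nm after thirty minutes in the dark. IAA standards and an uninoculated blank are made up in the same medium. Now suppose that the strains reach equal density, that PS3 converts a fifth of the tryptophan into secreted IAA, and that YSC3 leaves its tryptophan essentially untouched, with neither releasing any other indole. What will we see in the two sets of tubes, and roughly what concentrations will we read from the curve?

I'll begin with the amount of product. One tryptophan gives one IAA, so converting a fifth of 0.5 mM yields 0.1 mM. At about 175 g/mol, that is 17.5 µg/mL, comfortably within the usual Salkowski range. Adding reagent dilutes samples and standards equally, so I need no correction for that.

My first concern is the leftover tryptophan, since the reagent isn't perfectly specific for IAA. YSC3 retains 0.5 mM and PS3 about 0.4 mM. However, tryptophan responds far more weakly at 530 nm, giving at most a faint yellowish tint, and the blank and standards already contain 0.5 mM. That cancels its contribution for YSC3 and leaves PS3 slightly over-corrected. Tryptophan would have to give a sizeable fraction of IAA's signal for this to matter, whereas even a response of a few percent would shift the reading by only a few micromolar. Other indoles, such as indole-3-pyruvate, could add color, but we have supposed that none is released.

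I also wonder about pigment, because R. palustris carotenoids absorb near 530 nm. They sit in the cell membranes, though, and leave with the pellet. It would take visibly tinted or cloudy supernatant to rival the signal from this much IAA, and at equal densities any slight carryover should be similar for both strains.

I therefore expect the three PS3 tubes to turn clearly pink to reddish pink and read about 100 µM IAA, or roughly 17–18 µg/mL. The YSC3 tubes should look like the blank, nearly colorless or pale yellow, and read about zero, which I would report as below the detection limit. With equal cell densities, that contrast reflects a real difference in IAA output and is a sound basis for the genome search.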